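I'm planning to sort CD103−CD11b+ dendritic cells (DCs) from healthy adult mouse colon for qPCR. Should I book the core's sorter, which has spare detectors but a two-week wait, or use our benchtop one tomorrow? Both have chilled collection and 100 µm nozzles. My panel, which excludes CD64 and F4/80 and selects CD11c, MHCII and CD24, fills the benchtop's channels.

The choice depends on whether a familiar marker combination remains exclusive in your tissue. Cells that were never examined when a rule was devised can satisfy it too, and their products get assigned to your target. Worm researchers meet this when a supposedly germline-only transgene turns up in the gut, possibly because of its introns.

Your unexpected cells are colonic macrophages that are CD24+ and negative for both of your exclusion markers. They make plenty of Il6 mRNA, which you'd report as DC expression. They also lack CD88 and CX3CR1, so swapping to those won't help.

Book the core and add CD14 and CD26. Expect about 30% of your present gate to be CD14+, split between CD26+ DCs and CD26− macrophages, which is why dumping CD14 would cost you real DCs. Set boundaries using CD103+ DCs as the CD14−CD26+ reference and conventional macrophages as the CD14+CD26− reference. Collect both CD26+ populations, ideally into separate tubes.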